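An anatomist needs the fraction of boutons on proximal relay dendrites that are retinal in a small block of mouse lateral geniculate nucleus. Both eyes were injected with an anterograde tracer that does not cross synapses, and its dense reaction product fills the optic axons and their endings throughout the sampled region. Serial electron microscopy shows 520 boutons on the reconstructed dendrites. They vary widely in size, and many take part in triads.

Start from how a bouton enters the count. Of N boutons, let T be truly retinal. If the scoring rule recognizes a fraction s of these and wrongly accepts a fraction f of the I interneuron dendritic terminals, then, neglecting other errors, the count is

C = sT + fI.

When the rule is large size plus pale mitochondria, f can exceed zero, because those interneuron terminals can have both traits. Removing fI then requires checking candidates for incoming synapses or an interneuron parent. Laboratories report differing degrees of resemblance, so anyone using unlabeled tissue should estimate f by scoring known interneuron terminals blind.

In this block, however, the rule is the presence of tracer. It travels from the eyes and stays within retinal axons, so an interneuron terminal cannot acquire it, even in a triad. Thus f is effectively zero. Filling is thorough, so s is close to one, and C is approximately T.

The ordinary calculation therefore stands without further screening. Count the tracer-filled boutons and report C/520 as the retinal fraction.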